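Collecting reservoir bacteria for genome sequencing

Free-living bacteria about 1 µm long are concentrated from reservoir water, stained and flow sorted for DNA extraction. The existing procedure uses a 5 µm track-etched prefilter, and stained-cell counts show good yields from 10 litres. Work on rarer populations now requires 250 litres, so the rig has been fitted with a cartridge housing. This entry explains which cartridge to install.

1. Begin with 35 µm pleated polypropylene, which can pass cells of this size about as well as the membrane. Avoid choosing by cell size, because fibres trap small cells and even pleated 20 µm cartridges can remove around two-fifths.
2. Run diluted bacterial culture in freshwater medium through the whole apparatus at operating flow. Replicate each candidate and the membrane, because the 35 µm guidance rests on limited experience with marine cyanobacteria.
3. Count stained cells by cytometry and calculate (harvest concentration × harvest volume) / (feed concentration × feed volume). Including volumes reveals losses that a dense concentrate would hide.
4. Divide this recovery by the membrane's to allow for concentrator losses. Accept a value close to one, or otherwise test a coarser cartridge.
5. Confirm with 250 litres of reservoir water before buying a supply, since collected silt and algae may change retention.
6. Remove unwanted organisms by sorting, because this prefilter gives no sharp size cut. Do not assume that the result applies to particle-attached bacteria.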